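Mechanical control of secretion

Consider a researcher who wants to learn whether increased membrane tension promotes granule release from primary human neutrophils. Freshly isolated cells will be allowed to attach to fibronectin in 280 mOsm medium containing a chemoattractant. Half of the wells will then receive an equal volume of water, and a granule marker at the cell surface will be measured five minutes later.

The dilution must be calibrated before secretion can be related to tension. In the neutrophil-like HL-60 line, when adherent and stimulated, 140 mOsm leaves polarity intact and tether force not detectably higher, while 70 mOsm increases force and destroys polarity. Results are not uniform across laboratories, and the response of primary neutrophils is not established, so it should be measured directly.

The researcher pulls single membrane tethers with an atomic force microscope and records the force step at breakage. Each cell is measured before treatment, directly afterward and at five minutes. Separate dishes receive one volume of water, three volumes of water or isotonic medium, all at constant chemoattractant concentration. Cell shape cannot substitute for these readings.

If one volume raises force, it is used. If only three volumes do, intermediate doses are tested to find the mildest effective one. If neither does, the assay is checked and stretch is tried. Secretion is then measured under the chosen condition, and any osmotic effect is confirmed by stretching cells on fibronectin-coated PDMS, with pre-stretched PDMS as the control.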